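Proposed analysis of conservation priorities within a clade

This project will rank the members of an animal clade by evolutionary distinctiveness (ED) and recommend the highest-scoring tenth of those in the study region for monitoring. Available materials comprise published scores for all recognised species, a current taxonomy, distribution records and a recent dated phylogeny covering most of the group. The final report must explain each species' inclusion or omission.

Published scores will first be classified as tree-derived or imputed, with the imputation method recorded. A single sort would hide an important difference. Tree-derived values can withstand incomplete sampling, while genus or family means tend to exaggerate ED and sharing relatives' scores tends to understate it. Hybrids can be right on average and still misplace species.

The primary ranking will come from complete trees. Keeping the molecular topology fixed, we will restrict each unsampled species to its genus or family and draw a set of dated trees for the entire clade. Each branch's length will be divided equally among its descendant species, and each species' portions summed. We will rank median totals, apply the regional filter last, and report how frequently each species qualifies.

Because existing evidence is mixed and may not transfer to this clade, we will measure bias as median log(published/recalculated) for each score class.

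If complete trees prove unobtainable, only tree-derived scores will be ranked. Imputed species, including low scorers, will be decided by independent evidence such as divergence dates, or else listed as unresolved.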